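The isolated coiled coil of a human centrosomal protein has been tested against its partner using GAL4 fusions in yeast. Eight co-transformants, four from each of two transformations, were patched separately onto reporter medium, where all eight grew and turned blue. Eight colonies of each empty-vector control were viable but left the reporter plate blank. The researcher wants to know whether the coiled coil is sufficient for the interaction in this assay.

Treat each colony as an independent trial that responds with probability p. A sample of n colonies then contains no responder with probability (1 − p)^n. This matters when a true interaction activates only a small minority of transformants. At p = 0.10, eight colonies would miss it about 43% of the time, which is why negative or patchy results need 50–100 individually scored colonies.

Here, however, all eight responded. That outcome has probability p^8, which is below three in a million even at p = 0.20. Setting p^8 = 0.05 gives a one-sided 95% lower bound of about 0.69, so this pair clearly activates most colonies.

It remains to exclude background. Comparing 8/8 with 0/8 for either control, Fisher's exact test gives a two-sided P of 2/12,870, or about 0.0002. The response also appeared in both transformations.

The ordinary reading therefore stands, and a larger sample is unnecessary. The researcher can report that the coiled coil is sufficient for the two-hybrid interaction, a claim that depends on no negative fragment.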